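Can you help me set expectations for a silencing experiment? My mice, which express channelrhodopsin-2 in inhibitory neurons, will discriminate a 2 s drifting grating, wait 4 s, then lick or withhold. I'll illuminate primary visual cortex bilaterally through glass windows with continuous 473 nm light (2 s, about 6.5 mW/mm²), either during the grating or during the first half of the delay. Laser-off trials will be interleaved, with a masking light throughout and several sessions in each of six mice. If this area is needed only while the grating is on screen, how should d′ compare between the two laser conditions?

The detail to weigh is that cortex does not return to normal the instant the light goes off. Abrupt release from inhibition can cause a rebound or a brief period of reduced firing, so silencing in one epoch can spill into the next. After a 2 s pulse at this intensity, I would expect that to last roughly a few hundred milliseconds, perhaps up to a second.

For it to confuse your comparison, the disturbance would have to reach a period when visual cortex is needed. After illumination during the grating, it falls in the early delay, when by your assumption the area has finished its job. After illumination during the delay, there are still 2 s for recovery before the response, and the effect cannot reach back to the stimulus. Lingering effects therefore do not change the prediction. The masking light and interleaved trials also take care of light cues and drifting motivation.

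You should see d′ fall substantially with silencing during the grating, towards zero if the relevant part of the visual field is well covered, as hit and false-alarm rates converge. With silencing during the first half of the delay, d′ should stay close to its laser-off value, because the information has already passed to other areas. Compare the two laser conditions directly within each mouse, and expect d′ to be consistently lower for the grating condition.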